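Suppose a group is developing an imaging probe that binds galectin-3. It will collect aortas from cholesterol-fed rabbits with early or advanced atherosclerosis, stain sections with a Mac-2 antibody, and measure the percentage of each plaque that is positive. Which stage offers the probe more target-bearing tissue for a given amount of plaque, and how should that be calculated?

Begin with the source of the signal. The antibody binds galectin-3, so stained area marks tissue containing detectable amounts of that protein.

Turning this into a macrophage estimate requires another step. If N cells carry the rabbit macrophage marker RAM11, and a fraction f of them carry Mac-2, the double-positive count is N × f. Since f is lower in advanced plaques, that product cannot track N across stages. A question about macrophage content would therefore require co-staining, with N and f reported separately.

This probe, however, binds galectin-3 itself. A cell without the protein offers no target and is correctly left out, whatever its reason for lacking it. N never has to be recovered.

The required quantity is therefore 100 × Mac-2-positive area ÷ plaque area. Measure it over whole cross sections, using matched IgG controls and consistent imaging settings. Average the sections within each rabbit, and compare stages with the animal as the unit. Go ahead with Mac-2 alone, and report the result as galectin-3-positive area.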